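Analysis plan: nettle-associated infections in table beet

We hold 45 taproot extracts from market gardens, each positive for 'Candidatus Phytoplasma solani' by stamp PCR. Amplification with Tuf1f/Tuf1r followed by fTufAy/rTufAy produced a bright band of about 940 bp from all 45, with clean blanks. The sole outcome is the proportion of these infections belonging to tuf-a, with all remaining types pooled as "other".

Tuf profiles arise by cutting a PCR product, so only roots that amplify can be counted. When infected beets give faint or missing bands, they need reamplification with fusAF1/tufBR1 and then fusAF2/tufBR1. All our extracts amplified strongly, so we will use the existing products. We will digest them with HpaII at 37°C, compare them with matching references on 8% polyacrylamide, and divide the tuf-a count by 45. TaiI, which distinguishes tuf-d from tuf-b, is unnecessary because both count as "other".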